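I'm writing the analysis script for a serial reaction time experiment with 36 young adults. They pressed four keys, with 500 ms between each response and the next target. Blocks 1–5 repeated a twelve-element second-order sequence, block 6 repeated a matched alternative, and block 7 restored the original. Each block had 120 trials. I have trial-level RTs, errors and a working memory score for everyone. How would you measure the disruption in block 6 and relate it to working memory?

The standard score is block 6 minus the average of blocks 5 and 7, and it probably comes out too small. Participants start adapting within two or three of your ten cycles, so much of block 6 no longer shows the first disruption. They also spend the start of block 7 readjusting, which lifts the baseline. Any correlation with working memory would mix disruption with speed of adjustment.

First, write down your windows. I suggest trials 3–26 for early performance and 97–120 for late performance. Trials 1 and 2 lack the context needed for prediction. These choices draw on a small amount of gaze evidence and are not validated RT settings.

Second, remove errors, take each participant's median for each cycle, and plot the thirty group values from blocks 5–7. This shows how quickly your own sample adjusts.

Third, with E and L standing for a block's early and late medians, compute initial cost = E6 − L5. Use E6 − E5 if training blocks show a rest benefit or warm-up. This is your primary measure.

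Fourth, compute adaptation = (E6 − L6) − (E5 − L5), which removes normal change within a block. It may reflect giving up the old sequence as well as acquiring the new one.

Fifth, summarise recovery separately, for instance as E7 − L7. Should you need block 7 for drift correction, use only trials 37–120.

Sixth, report the whole-block cost. Subtracting it from the initial cost, with the same baseline for both, estimates the dilution in milliseconds. If block 6 shows no trend, go with the more precise whole-block score.

Finally, estimate split-half reliability before correlating anything with working memory, because 24 trials may be too few to rank people. Avoid calling the initial cost pure sequence knowledge, since a change can slow responses whatever the person anticipated. Distinguishing strategies would require recorded predictions, such as the last fixation before each target.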